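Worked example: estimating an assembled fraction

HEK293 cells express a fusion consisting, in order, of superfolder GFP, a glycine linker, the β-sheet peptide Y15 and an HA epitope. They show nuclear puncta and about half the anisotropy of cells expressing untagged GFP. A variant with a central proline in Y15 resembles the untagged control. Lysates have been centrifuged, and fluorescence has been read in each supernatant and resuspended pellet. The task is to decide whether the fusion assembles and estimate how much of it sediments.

Begin by reading the construct to its end. When Y15 forms the extreme C-terminus, assembly can be weak, and the remedy is to move it to the N-terminus or append HA. That guidance has narrow support, and a new cargo or tail warrants a check against the tail-free form at equal expression. Here the cargo is superfolder GFP and HA already follows Y15, so no redesign is needed.

The images can also be read normally. A monomeric cargo may lower anisotropy while remaining diffuse, because puncta seem to depend on contacts between cargo molecules. Superfolder GFP dimerizes weakly, and its puncta agree with the anisotropy and the proline control. The fusion assembles.

Proceed with the ordinary calculation. Subtract the background of matching fractions from untransfected cells, and scale each reading for dilution and total fraction volume. The sedimented fraction is P/(P + S), where P and S are the corrected pellet and supernatant signals. Report it for each independent transfection beside the untagged and proline controls, which should stay largely soluble.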